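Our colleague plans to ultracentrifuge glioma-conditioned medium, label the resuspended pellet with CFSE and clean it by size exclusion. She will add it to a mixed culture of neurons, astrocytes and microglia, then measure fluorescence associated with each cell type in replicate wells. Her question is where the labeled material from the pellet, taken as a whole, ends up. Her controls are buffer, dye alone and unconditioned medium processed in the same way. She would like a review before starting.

Experiments like this run into difficulty when the puncta are to be called vesicles, or when a detergent-treated sample is subtracted as a blank. Ultracentrifuged 231-Br vesicles exposed briefly to Triton before CFSE labeling and size exclusion still give puncta with no clear fall in signal. Anyone relying on such a blank must first verify that its labeled particles are gone.

Her question, however, covers everything labeled in the pellet. A vesicle counts, and so does any protein aggregate, so telling them apart would not change her answer. The backgrounds she does need to account for are covered. Buffer shows autofluorescence, dye alone shows carryover through the column, and unconditioned medium shows the contribution of particles from the medium itself.

She should dose equal eluate volumes, keep acquisition settings fixed and compare each cell type with the same cell type in the control wells. Signal above those controls can be read as cell-associated labeled material from the conditioned-medium pellet, which is what she wants to map. She needs no detergent arm and should proceed as planned.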